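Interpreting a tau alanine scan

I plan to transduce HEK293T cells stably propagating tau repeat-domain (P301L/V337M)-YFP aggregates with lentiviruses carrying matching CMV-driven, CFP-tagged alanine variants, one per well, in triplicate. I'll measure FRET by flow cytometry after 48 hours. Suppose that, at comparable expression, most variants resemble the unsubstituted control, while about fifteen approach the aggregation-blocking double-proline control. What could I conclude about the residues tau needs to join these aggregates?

I am reading FRET as a sign that a CFP-tagged variant has packed closely against YFP-tagged tau, so my first question is whether that could happen without it joining the existing aggregates. CMV-driven expression might nucleate new assemblies, which could then recruit soluble tau-YFP and make a defective variant look competent. However, that would have to rival templated growth within 48 hours. This repeat-domain construct generally stays soluble in unseeded HEK293T cells, whereas these cells already contain abundant growing aggregates. CFP-only assemblies would also give no true FRET. I would expect nucleation to contribute little, and it would not readily explain fifteen losses of signal.

I also wonder whether a substitution could lower FRET simply by reducing the amount of protein or changing the fluorophore geometry. Comparable expression deals with the first possibility. The second would require a single alanine to move a flexibly attached tag away from nearly all its many neighbouring acceptors, which is implausible as an explanation for signals near the double-proline floor.

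I would conclude that those roughly fifteen positions have side chains, or backbone preferences in the case of glycine or proline, that are needed for efficient incorporation into this particular aggregate strain. They probably lie in its ordered core or at interfaces needed for templating, although the scan does not establish specific contacts. Most other positions tolerate alanine individually, which does not prove that they lie outside the core. The map describes what tau needs to join these aggregates, and another strain may depend on different residues.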